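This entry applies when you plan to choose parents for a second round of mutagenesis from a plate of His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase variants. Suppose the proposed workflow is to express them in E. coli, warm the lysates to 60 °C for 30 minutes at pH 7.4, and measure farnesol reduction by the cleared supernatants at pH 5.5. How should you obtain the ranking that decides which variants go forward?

1. Skip the heating. Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, spoiling the ranking. The evidence is a passing observation, and the cause is unknown.
2. Bind filtered, unheated lysate to cobalt resin and wash, because this gives active enzyme that stays soluble at pH 5.5.
3. Elute with 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. Unlike imidazole, this needs no desalting.
4. Acidify only after elution, since acidic EDTA recovers less enzyme. Choose the parents from these reactions.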